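Dear colleague,

An electrophysiologist who adds peroxide to join two engineered cysteines in a channel naturally assumes that the lost current reflects the new bond. But peroxide can also inhibit a channel carrying just one of them, possibly by oxidising it irreversibly. Without single-cysteine controls, the bond is blamed for both losses.

A reagent's purpose doesn't limit its actions, which brings me to your proposal.

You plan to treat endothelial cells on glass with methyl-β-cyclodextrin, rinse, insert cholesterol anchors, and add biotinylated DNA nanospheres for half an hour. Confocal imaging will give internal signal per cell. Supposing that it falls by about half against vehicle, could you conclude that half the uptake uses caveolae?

Your treatment comes before two events, and you observe only their combined outcome. Whenever both suffer, the intended one appears to matter more than it does. Blocked entry corresponds to the bond, and weakened attachment to the lone cysteine's damage. You could therefore assign to caveolae the absence of spheres that never landed. Cyclodextrin tends to cut uptake more with cholesterol anchors than without, which hints at disturbed anchoring, although the cause is unsettled.

So you could not. Pretreating with endocytosis inhibitors can lower nanosphere binding as well as uptake, and an artificial anchor is no protection. Expect less signal on the surface too. Saturate external spheres on fixed cells with one streptavidin colour, then permeabilise and stain with another. Express each as a fraction of its vehicle control. If both halve, lost attachment could explain everything, whereas a much steeper internal fall probably means impaired entry. Before naming a pathway, check anchor loading with a fluorescent complementary strand, and repeat with click anchors and unanchored spheres.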